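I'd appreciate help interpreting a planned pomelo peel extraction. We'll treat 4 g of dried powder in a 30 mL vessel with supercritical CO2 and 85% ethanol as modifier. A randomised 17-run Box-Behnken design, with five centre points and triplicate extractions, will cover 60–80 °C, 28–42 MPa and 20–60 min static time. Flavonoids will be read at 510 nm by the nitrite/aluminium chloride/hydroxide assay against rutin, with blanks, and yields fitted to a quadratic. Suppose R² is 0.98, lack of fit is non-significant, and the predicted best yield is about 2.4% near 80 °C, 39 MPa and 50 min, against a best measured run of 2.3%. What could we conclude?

Picture a flavonoid molecule in your powder, most likely naringin. It is too polar to dissolve well in CO2 alone, but aqueous ethanol swells the peel and helps carry it out, while heat speeds diffusion. It then spends up to an hour at 60–80 °C in a dark, mildly acidic vessel with little oxygen, before cooling on depressurisation.

Could it degrade during that wait? Substantial loss would generally need higher temperatures or much stronger acid, so it should reach the collector largely intact. Any modest loss is already included in the yield you are optimising.

Next it meets nitrite, aluminium and alkali. The colour at 510 nm comes mainly from catechol groups, which rutin has and naringin lacks, so naringin responds weakly and other phenolics can contribute. This could shift the absolute percentage considerably. It would move the best conditions much only if these compounds responded quite differently to extraction, whereas heat, pressure and contact time should help them broadly together.

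You could conclude that the quadratic describes your tested region well, and that about 80 °C, 39 MPa and 50 minutes gives the best predicted yield within it, around 2.4% as rutin equivalents. That agrees with your best run, although the extra 0.1 percentage point is not a demonstrated improvement. Because 80 °C is your upper limit, you have not located a temperature maximum. Confirm the prediction with extractions at those settings, and use HPLC if you want to state actual flavonoid or naringin content.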